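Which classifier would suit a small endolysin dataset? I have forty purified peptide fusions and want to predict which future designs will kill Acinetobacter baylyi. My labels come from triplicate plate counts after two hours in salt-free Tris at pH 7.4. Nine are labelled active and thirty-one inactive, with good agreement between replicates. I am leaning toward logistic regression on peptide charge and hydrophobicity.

Check the labels first, or your model may only learn what works in that solution. Fusions that reproducibly fail there can kill in HEPES at identical pH, or in slightly more alkaline Tris. Nobody can tell you how many of yours will.

Retest all forty in both buffers at 20 mM, each at pH 7.4 and 8.0, counting survivors at 0, 1, 3, 6 and 12 hours. Score log10(control CFU/treated CFU) against healthy, matched controls. Relabel confirmed rescues as conditionally active, then fit your regression, keeping the conditions attached to every label.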